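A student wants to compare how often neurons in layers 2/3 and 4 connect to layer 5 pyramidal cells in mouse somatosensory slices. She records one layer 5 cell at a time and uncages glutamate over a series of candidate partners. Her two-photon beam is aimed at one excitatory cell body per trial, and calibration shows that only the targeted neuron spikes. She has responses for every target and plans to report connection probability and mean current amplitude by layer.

**1. When does uncaging underestimate excitatory connections because of inhibition?**

It does so when a broad, one-photon flash excites many neurons together. Parvalbumin (PV) interneurons in the spot fire earliest and appear to prevent nearby excitatory cells from spiking. The loss varies among layers, so it distorts comparisons. The remedy there is to silence PV cells with halorhodopsin around each flash.

**2. Does this student need that remedy?**

She does not. Her beam fires a single excitatory neuron, as her calibration confirms. No group of PV cells is being driven alongside it, so there is no early volley of inhibition to cancel its spike. Adding a virus and a yellow light path would cost weeks and gain her little.

**3. How should she analyze the recordings?**

She should proceed as planned. For each layer, she divides the number of targets giving a repeatable, short-latency synaptic current by the number tested, and averages the amplitudes of the connected ones. She should exclude direct glutamate responses and mention that slicing cuts some axons.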